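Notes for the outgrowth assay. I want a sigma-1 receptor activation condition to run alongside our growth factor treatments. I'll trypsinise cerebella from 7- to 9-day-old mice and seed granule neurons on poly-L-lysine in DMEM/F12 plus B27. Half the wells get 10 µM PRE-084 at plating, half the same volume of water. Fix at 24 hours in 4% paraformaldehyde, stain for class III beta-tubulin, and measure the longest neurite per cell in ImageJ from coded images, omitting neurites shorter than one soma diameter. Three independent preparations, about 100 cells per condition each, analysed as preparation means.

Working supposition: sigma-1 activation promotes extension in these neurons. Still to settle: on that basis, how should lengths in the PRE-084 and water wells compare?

I'll start with what else these materials do to the neurons. Trypsin clips surface receptors and strips existing processes, but both groups come from one suspension and have a day to recover. Poly-L-lysine supports outgrowth without usually driving it to a ceiling. Matched water additions cause the same slight dilution, and the modest potassium in DMEM/F12 matters more for survival over several days than at 24 hours. Fixation and tubulin staining should treat both groups alike.

B27 gives me more pause, because it contains progesterone, a sigma-1 antagonist, and albumin, which could bind some drug. However, progesterone is present at roughly tens of nanomolar, around or below its affinity for the receptor, whereas 10 µM PRE-084 is hundreds of times its own binding constant or more. I would have to lose nearly all the free drug for that competition to matter, which is implausible.

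Could that generous dose act elsewhere? PRE-084 is quite selective, although weak binding to other targets becomes possible at micromolar concentrations. To reverse my prediction, such an action would have to inhibit growth enough to outweigh a nearly saturated sigma-1 response, and I have no reason to expect that. Blocking the effect with an antagonist such as BD1063 would strengthen the attribution later.

Finally, my length cutoff could shrink the difference if the drug brings extra cells just over the threshold. Those new short neurites would have to be numerous enough to offset extension in all the others. That seems unlikely when many control cells should already have measurable processes, and I can count the excluded cells from the same images.

On my supposition, I expect the longest neurite per cell to be longer on average with PRE-084 than with water, with overlapping cell distributions but higher preparation means. The supposition doesn't fix the size of the increase, and I can run the assay as planned.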